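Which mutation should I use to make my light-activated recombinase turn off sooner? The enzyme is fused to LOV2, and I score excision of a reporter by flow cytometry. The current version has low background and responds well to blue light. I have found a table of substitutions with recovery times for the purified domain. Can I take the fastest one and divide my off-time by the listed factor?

Best answer: Expect a substitution from that table to raise your background, whether it speeds recovery or slows it. The residues involved may also stabilize the dark fold that holds the Jα helix, though that explanation is untested. Excision is permanent, so even a weak leak builds up throughout growth.

1. Make several mutants, because you may lose most of them.

2. Grow each alongside the parent for equal times, with and without light. Reject any that leak or fail to respond before you spend time on kinetics.

3. Hold the temperature constant, since warming can raise recombination severalfold. Measure the ceiling with saturating exposure, as plasmid loss can keep it well below 100%. Report the dark fraction by itself, and calculate induction as (light − dark)/(ceiling − dark).

4. Pulse the survivors with periods of 10 and 60 seconds, lit for 10–50% of each period. A faster switch falls behind the parent when dark gaps are long and catches up when they are short. A merely weakened enzyme stays behind.

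5. Model the active fraction as dp/dt = kon(1 − p) − koff·p. Here kon scales with intensity and is about one per second in bright light. With DNA sites saturated, the rate R is R0 times the binomial probability that at least x of four subunits are active. Fit induction to 1 − exp(−∫R dt), giving each variant its own koff and R0. This model has no dark activity, so don't use it unchanged on leaky mutants.

6. Repeat for x from one to four, and check that the parent deactivates in tens of seconds. Quote mutant-to-parent ratios, because absolute koff depends strongly on x.

Don't divide by the listed factor. A tenfold gain in the purified domain might be only about twofold in a fusion. The evidence for all this is narrow and labs differ, so let your own dark controls and pulse series decide.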